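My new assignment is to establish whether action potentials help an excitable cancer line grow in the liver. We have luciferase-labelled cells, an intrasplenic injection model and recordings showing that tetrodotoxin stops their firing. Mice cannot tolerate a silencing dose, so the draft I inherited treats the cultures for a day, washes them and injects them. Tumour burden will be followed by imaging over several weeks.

I should keep firing suppressed while the tumours grow. Cells silenced for a day can compensate and become hyperactive once washed, so the draft could enlarge tumours and make firing look protective. Injecting quickly would probably just move that rebound into the mouse.

First I will compare colonies under vehicle, continuous 1 µM tetrodotoxin, and 24-hour treatment with washout, including a non-excitable line as a control. I will blot for the activity marker phospho-CREB before, during and at several times after block.

For the mice, I will express the chloride channel PSAM4-GlyR and give its ligand uPSEM817 at 0.3 mg/kg intraperitoneally, five days a week. Starting on day three tests outgrowth, while seeding would need inhibition from injection. Cells with and without the channel will each get ligand or vehicle. I must confirm silencing, which depends on the chloride gradient, and shorten dosing gaps if withdrawal causes overshoot.

The animal evidence is thin and rebound firing is inferred, so I will run a pilot with recordings. Slower growth only with channel plus ligand would show that firing promotes growth.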